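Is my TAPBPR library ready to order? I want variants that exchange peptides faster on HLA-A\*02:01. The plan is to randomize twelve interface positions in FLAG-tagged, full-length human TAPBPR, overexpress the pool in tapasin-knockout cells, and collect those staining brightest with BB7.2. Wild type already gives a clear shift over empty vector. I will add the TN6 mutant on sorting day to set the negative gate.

Change the backbone before ordering. Replace TAPBPR's transmembrane domain and tail with the HLA-G transmembrane domain.

In your current backbone, expect TN6 to stain roughly as brightly as wild type. It has lost binding to folded MHC-I, but native TAPBPR stays mainly in the ER and Golgi, where it probably chaperones nascent molecules through more permissive contacts. Your bright gate could therefore collect variants that cannot edit. The HLA-G chimera reaches the surface, and its rescue is lost with TN6, making it a useful proxy for editing.

Run wild type and TN6 in both backbones alongside empty vector. Within each backbone, calculate (TN6 − vector)/(wild type − vector) from BB7.2 fluorescence. You want a value near zero for the chimera, while the native value should be high. This pattern rests on overexpression in one cell line, so verify it in yours. If chimeric TN6 rescues, do not call the signal editing.

Then sort the chimeric library, check total and surface TAPBPR for your hits, and confirm faster exchange with purified ectodomains.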